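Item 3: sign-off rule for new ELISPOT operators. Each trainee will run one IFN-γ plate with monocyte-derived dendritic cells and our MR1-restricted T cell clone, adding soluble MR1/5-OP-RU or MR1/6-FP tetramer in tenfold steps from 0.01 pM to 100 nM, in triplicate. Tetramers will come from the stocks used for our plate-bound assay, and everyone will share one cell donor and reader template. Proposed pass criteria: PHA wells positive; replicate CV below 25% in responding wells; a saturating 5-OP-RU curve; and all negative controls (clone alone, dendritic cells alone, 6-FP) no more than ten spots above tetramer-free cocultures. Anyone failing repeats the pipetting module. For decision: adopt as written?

The reader counts spots of captured IFN-γ, and the rule treats an unexpected count as evidence of poor pipetting. That inference requires responsive cells, consistent counting, and reagents that give the prescribed pattern when dispensed correctly.

PHA establishes that the cells can respond. A shared donor and reader template remove two major differences between trainees, and restricting the CV limit to responding wells avoids the worst instability near zero. Eight concentrations spanning seven orders of magnitude give a reasonable chance of finding a plateau. What remains unshown is that a correctly prepared plate would have both that plateau and a flat 6-FP series.

Success in the plate-bound assay does not establish this. Coating is normally followed by washing, which removes soluble material from the stock. Here everything stays in the well, alongside dendritic cells, and 100 nM tetramer represents tens of micrograms of protein per millilitre. Although 6-FP is ordinarily non-stimulatory for such clones, the preparation contains more than its ligand. Recombinant MR1 or streptavidin may carry endotoxin or other bacterial products, which can induce dendritic-cell cytokines that promote IFN-γ release. Any preservative could instead suppress responses at the top doses and distort the plateau. Neither effect is certain, but an allowance of ten spots leaves little room for the first.

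The clone-alone, dendritic-cell-alone and tetramer-free wells cannot exclude these effects, because none combines both cell types with the stock. Moreover, spots in the highest 6-FP wells would resemble accidental carryover of 5-OP-RU. A careful trainee could be sent back to pipetting practice for a reagent property that practice cannot change.

Adoption should wait for one plate run by an already qualified operator, using the exact stocks, donor and layout proposed. If it meets every criterion comfortably, adopt the rule as written. If the upper doses raise the 6-FP background or depress the response, restrict the scored range to concentrations giving a clean control and a plateau, replacing the stocks before any trainee is assessed if no such range exists.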